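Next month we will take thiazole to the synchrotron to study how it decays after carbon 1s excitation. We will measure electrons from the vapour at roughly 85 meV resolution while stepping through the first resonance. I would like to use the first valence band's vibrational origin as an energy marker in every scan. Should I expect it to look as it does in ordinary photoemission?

It may, but check before relying on it. Gaseous pyrrole's first origin can become unidentifiable at the carbon edge despite dominating direct photoemission. For thiazole, treat that as a risk: picking an excited line instead would overstate your kinetic energies.

Include a scan several eV under the resonance with unchanged settings, and overlay everything in binding energy, using calibrated photon energies and no peak alignment. If you can follow the origin, keep it. Otherwise, find the least changed band, which need not be the second as in pyrrole, and adopt its main peak provided it remains measurable and steady.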